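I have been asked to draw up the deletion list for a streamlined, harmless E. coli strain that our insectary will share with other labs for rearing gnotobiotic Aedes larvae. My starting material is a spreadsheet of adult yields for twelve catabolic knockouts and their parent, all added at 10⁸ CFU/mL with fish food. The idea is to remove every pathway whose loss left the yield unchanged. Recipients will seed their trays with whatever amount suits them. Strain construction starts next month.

My list depends on what "unchanged" means here. The spreadsheet tells me these knockouts work when added in bulk. Bulk cells probably bring nutrients from the broth, so I could delete something that a lightly seeded tray depends on. That concern rests on fatty acid degradation in Aedes aegypti. For the other pathways it is only plausible, so I must test them.

Before approving any deletion, I will put each washed knockout beside the parent at about 10³ and 10⁸ CFU/mL, with plated dose checks, equal food and uninoculated controls. If the parent struggles at 10³, I will use the lowest reliable dose. I will follow single sterile larvae daily for 14 days across five independent replicates, and count bacteria in the water over time and in fourth instars.

I will fit adult ~ strain * dose + (1 | replicate) as a binomial model and correct the within-dose comparisons. A pathway goes on my list only if its low-dose interval excludes a meaningful loss. Fewer adults with normal counts means I keep it and confirm by complementation. Fewer adults with low counts also argues against deletion, though poor bacterial growth may be the cause.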